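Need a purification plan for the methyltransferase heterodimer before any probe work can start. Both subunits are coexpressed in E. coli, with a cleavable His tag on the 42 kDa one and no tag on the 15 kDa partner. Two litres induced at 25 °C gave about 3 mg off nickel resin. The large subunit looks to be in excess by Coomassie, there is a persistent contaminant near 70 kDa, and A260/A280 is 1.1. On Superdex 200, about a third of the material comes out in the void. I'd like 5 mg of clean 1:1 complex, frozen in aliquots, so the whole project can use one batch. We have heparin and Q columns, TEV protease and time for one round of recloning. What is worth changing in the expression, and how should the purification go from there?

Use the recloning to move the cleavable His tag to the 15 kDa partner. Nickel will then select against unpaired large subunit, the likely source of your aggregate and the 70 kDa contaminant, probably DnaK. Your A260/A280 also indicates nucleic acid.

1. Put the small subunit first if they share a transcript. Induce with 0.2 mM IPTG overnight at 16 to 18 °C. Check pull-down and yield from one litre, then expect to grow 6 to 8.
2. Lyse in 50 mM HEPES pH 7.5, 150 mM NaCl, 10% glycerol, 0.5 mM TCEP and 2 mM magnesium chloride with Benzonase. After digestion, bring to 500 mM NaCl and 20 mM imidazole, then clarify.
3. On nickel, wash with 1 M NaCl, if the pilot complex tolerates it, then 5 mM MgATP with 100 mM KCl to release DnaK. Elute with 250 mM imidazole.
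4. Cleave with TEV (1:50) while dialysing overnight into 150 mM NaCl, then repass over nickel with 20 mM imidazole.
5. Run heparin with a gradient to 1 M NaCl to remove nucleic acid and free partner. Use Q if it doesn't bind.
6. Finish on Superdex 200, pooling heterodimer fractions with A260/A280 near 0.6. At 1:1, the small band should stain about a third as strongly.
7. Test one freeze and thaw, then flash-freeze aliquots at 2 to 5 mg/mL with 10% glycerol. Omit TCEP from the final column if your probes form disulfides.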